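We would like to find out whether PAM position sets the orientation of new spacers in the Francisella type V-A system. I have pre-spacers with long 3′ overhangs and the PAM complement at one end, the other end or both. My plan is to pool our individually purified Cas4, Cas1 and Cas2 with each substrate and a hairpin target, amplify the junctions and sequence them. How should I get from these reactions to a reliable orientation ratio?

First make sure there are real junctions to count. In your pooled reaction, Cas1 can block Cas4 from trimming, so expect no detectable integration. PCR could still amplify rare events or artefacts, giving a ratio unrelated to PAM processing.

Start each substrate, at 10 nM, with about 5 µM Cas4 by itself in magnesium buffer with DTT. Allow 30 minutes at 18 °C before introducing 1 µM Cas1, 5–10 µM Cas2 and 150 nM target. Continue for 30 minutes at 30 °C, and finish with EDTA and proteinase K.

Optimise the Cas4 exposure for each design, because ends lacking the PAM complement may be degraded too far. Before amplifying, use labelled aliquots to confirm surviving shortened DNA and an integration band, alongside pooled and no-Cas4 controls.

Then amplify both orientations, map the trimmed ends and divide the reads in each orientation by all valid junction reads. Products of Cas4 pretreatment remain uncharacterised, so do not presume correct PAM removal. Repeat with a co-expressed, co-purified three-protein complex before attributing any bias, or its absence, to the natural machinery.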